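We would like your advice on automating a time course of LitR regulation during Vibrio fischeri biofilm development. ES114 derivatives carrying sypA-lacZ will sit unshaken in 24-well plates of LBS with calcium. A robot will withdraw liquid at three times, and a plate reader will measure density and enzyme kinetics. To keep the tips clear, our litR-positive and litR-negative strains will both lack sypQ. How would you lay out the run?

Reserve half the experimental wells for strains with sypQ intact. In this medium under static growth, the approximately twofold rise from losing LitR shrinks to very little when cells make matrix. Automating the readings does nothing to make your pair more representative.

Prepare a separate plate for each harvest, holding replicates of all four genotypes and a promoterless control. Let the robot take its normal sample, pipetting by hand wherever tips clog. Then lyse the remainder in each well, scraping in the film and wall growth. Examine the lysates microscopically and divide their reaction rates by protein content. Whole-well recovery has yet to be proven as a fix, but liquid withdrawal alone cannot capture attached cells.

At each time, compute the fold change from losing LitR in each background. Redo any harvest with surviving aggregates or rates close to the control. If the backgrounds differ in withdrawn liquid alone, measurement bias is the likely suspect.

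Where whole wells agree, hand the nonclumping pair over to the robot. Where they disagree, plot the time course from whole-well lysates of the intact strains.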